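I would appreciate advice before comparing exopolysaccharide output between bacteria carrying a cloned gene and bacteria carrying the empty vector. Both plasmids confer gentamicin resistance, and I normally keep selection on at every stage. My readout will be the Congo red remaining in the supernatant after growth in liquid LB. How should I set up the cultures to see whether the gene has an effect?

End selection with the overnights. Spin those cells down, resuspend them without antibiotic, and start them at equal densities in dye medium lacking gentamicin. Omit it from every control too.

Otherwise, gentamicin can pull Congo red out of solution, imitating polysaccharide binding and hiding or distorting your gene's effect. A cell-free control with the drug may lose a different amount, so it cannot be trusted to cancel the error. The size of that error is unknown. To check your medium, compare supernatants from sterile dye broth incubated with and without gentamicin.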